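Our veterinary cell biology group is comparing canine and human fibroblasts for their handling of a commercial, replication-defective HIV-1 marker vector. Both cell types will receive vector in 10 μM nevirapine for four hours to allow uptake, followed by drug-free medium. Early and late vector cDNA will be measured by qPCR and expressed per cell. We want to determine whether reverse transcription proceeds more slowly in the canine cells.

A cDNA curve collected after inhibitor removal reflects recovery from inhibition as well as the speed of synthesis. Following a long, high-dose nevirapine exposure, it can stay nearly flat for hours. A direct comparison of slopes could therefore mistake a difference in recovery for a species difference in copying speed. We anticipate a shallow rise, with late products most affected. The evidence is limited and comes from 293T cells, so we will establish recovery in each fibroblast type.

1. Each cell type will have untreated, pulsed and continuously treated cultures, with identical medium changes. Continuous treatment will show how much cDNA forms despite the block.
2. We will measure both products at drug removal, hourly for six hours and the following day. Untreated cultures will also be sampled from vector addition to capture their initial rise. The final harvest will help distinguish postponed synthesis from permanent loss.
3. For each product and cell type, all three conditions will be divided by one untreated reference value. Scaling curves to their own maxima would make partial recovery look complete.
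4. Our primary check will be the pulsed slope after removal divided by the untreated initial slope. A ratio well below one, or failure to separate promptly from continuous treatment, will count as inadequate recovery.
5. We will vary dose, pulse length and wash number. Rescue by washing will suggest carryover, and a deficit that increases with pulse length will suggest loss of competent particles.
6. Any kinetic model will have its residuals after removal examined separately, since including particle decay may still leave it too optimistic. If it overshoots, we will try a recovery lag or a fraction that never resumes, and validate it on a schedule excluded from fitting.

Drug removal will serve as a common time zero only if both cell types restart promptly. Otherwise, we will compare their untreated time courses, state that these include uptake time, and report recovery separately.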